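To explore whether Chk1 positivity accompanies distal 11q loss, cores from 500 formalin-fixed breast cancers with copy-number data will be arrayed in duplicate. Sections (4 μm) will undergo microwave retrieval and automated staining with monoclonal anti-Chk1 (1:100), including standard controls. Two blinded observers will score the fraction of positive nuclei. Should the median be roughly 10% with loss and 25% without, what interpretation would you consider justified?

I start with what gets counted: nuclei in which bound antibody produces colour above a visual threshold. Could off-target binding or uneven fixation create the gap? Either could misrank individual tumours, but to produce 10% versus 25% it would have to track 11q status strongly. With a controlled monoclonal stain and automated processing of arrays, I would expect such errors mostly to blur a difference. If Chk1 were unrelated to the loss, the medians should be similar.

I also wonder about proliferation, because Chk1 is most abundant in S and G2 cells. To explain the whole gap, tumours with loss would need roughly 40% of the cycling fraction of the others. Distal 11q loss often accompanies CCND1 amplification and fairly proliferative luminal cancers, so that seems unlikely, although subtype mix could contribute. It would also affect the explanation rather than the existence of the association.

I would conclude that distal 11q loss accompanies lower nuclear Chk1 positivity, by about 15 percentage points at the median. That fits reduced dosage of CHEK1, which lies at 11q24. It does not establish causation, a defective checkpoint or 2.5-fold less protein per cell, and I would adjust for Ki-67 and subtype before arguing for dosage.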